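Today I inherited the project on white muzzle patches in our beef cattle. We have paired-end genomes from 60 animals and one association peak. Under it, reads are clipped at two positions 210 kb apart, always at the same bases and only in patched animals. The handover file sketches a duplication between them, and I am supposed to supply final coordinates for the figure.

I can't draw those endpoints yet. If patched cattle carry DNA missing from the reference, its reads could stick to a short repeat elsewhere and get clipped where the match ends. That would look just as sharp and just as specific to carriers.

I'll amplify across each position by long-range PCR in homozygotes of both types and sequence the products with long reads. A site where carriers match the reference is probably intact. Then I'll splice the recovered allele into the reference and remap everyone. Both piles must vanish before I accept that it explains them.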